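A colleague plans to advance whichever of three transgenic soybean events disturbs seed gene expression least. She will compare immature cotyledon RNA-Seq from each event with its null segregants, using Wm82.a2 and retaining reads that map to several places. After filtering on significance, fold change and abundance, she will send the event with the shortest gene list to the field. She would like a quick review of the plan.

Before ranking the events, compare all hit sequences with nuclear and organellar rRNA, inspecting doubtful matches. Ribosomal DNA segments annotated as genes survive every filter she proposes and can form a quarter to a third of the hits that are lower in a transgenic line. A good event could therefore lose on entries that are not regulated mRNAs. For each event, she should tabulate higher and lower totals both including and excluding the rDNA models. She should then rank on the totals that exclude them, with each rDNA count reported alongside.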